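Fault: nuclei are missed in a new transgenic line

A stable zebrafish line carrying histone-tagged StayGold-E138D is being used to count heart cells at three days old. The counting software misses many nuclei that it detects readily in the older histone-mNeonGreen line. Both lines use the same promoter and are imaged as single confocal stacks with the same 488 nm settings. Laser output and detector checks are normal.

Suspect too little excitation. Keeping the old settings seems conservative given E138D's brightness as a purified protein, but it can leave you twofold short. With codon-optimised membrane mRNA in day-old embryos, E138D delivers around half the signal of mNeonGreen, mBaoJin is dimmer than that standard too, and mStayGold simply equals it. All three resist bleaching better, so fear of fading should not limit a single stack.

Try twice the power, but treat this as a guess. A histone fusion, an older animal and a stable insertion can each change the ranking.

To measure the requirement, cross both lines to the same histone-mScarlet3 reference line. Image about 20 larvae from each cross at three days, taking three heart fields each under identical conditions. Remove the laser-off background from both channels and average green/red within each larva. Divide the E138D mean by the mNeonGreen mean to give B, which describes these particular lines, including their expression differences. Provided you remain below saturation, the new power is the old power divided by B. Confirm raw nuclear intensity and compare automated counts with manual ones.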